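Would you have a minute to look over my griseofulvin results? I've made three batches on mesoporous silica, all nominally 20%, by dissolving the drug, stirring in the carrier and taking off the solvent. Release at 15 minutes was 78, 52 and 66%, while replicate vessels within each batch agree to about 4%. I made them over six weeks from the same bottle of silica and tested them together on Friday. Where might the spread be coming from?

My best bet is that the batches contain different amounts of crystalline griseofulvin, as it crystallises readily. With tight replicates tested on one day, the dissolution method is unlikely to be responsible.

1. Solvent removal may have varied, leaving different amounts of drug outside the pores. Deeper vacuum means a cooler solution, even in the same bath, so drug may crystallise before it gets in. Start from a clear solution and fix the concentration, bath temperature, vacuum and drying time.
2. The batches were different ages on Friday. If the oldest is worst, suspect crystallisation in storage, and keep them sealed over desiccant.
3. The silica may have taken up water as the bottle was opened. Suspect this if the newest is worst, and dry it at 120 °C for a few hours before use.
4. Actual loadings may differ, through drug left on the flask or residual solvent. Dry to constant weight and calculate release against assayed content.

I'd first put the results in date order, then assay each batch and run XRD and DSC, looking for a melt near 220 °C. If correcting for assay closes the gap, it's content. If the 52% batch is the most crystalline, it's one of the first three.

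Then make three small batches in one day from dried silica, testing them at the same age and again after a few weeks. If crystals persist or release stays slow, try boiling off the solvent at atmospheric pressure, vented, with vacuum only for final drying. The gain is uncertain for griseofulvin, so compare release with your usual method. Failing that, drop to 15% or load by incipient wetness in several portions.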